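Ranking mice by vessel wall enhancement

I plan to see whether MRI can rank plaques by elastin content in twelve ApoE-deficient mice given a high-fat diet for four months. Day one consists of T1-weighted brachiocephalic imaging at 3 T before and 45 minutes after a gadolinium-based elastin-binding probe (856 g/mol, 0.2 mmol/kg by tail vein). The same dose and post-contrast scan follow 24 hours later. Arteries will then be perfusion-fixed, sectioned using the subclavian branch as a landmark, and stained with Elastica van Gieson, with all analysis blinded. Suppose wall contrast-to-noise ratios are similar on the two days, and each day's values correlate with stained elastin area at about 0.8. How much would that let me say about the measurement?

Repeat contrast imaging assumes that the first dose has gone before the second arrives. That holds for ordinary small gadolinium chelates, but an elastin-binding probe could linger. At 856 g/mol, however, this one is rapidly filtered by mouse kidneys, and its binding is reversible, so the wall should largely empty over 24 hours. Substantial retention would also tend to raise the second day's values, which did not happen. Hiding it would require nearly saturated sites and very slow release, an unlikely combination. A second pre-contrast scan could confirm washout, but the interpretation hardly depends on it.

The histological comparison assumes that both methods track the same quantity. A mouse artery wall is thin relative to a voxel, so enhancement reflects the amount of elastin-bearing wall as well as its concentration. Stained elastin area also measures amount, making it a suitable reference, although neither establishes elastin density.

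The results would support saying that the measurement is stable over a day and ranks these arteries by elastin burden reasonably well. A correlation of 0.8 represents about 64% shared variance, with a rough 95% interval for the correlation of 0.4 to 0.94 in twelve mice. High and low burdens should be distinguishable, while close neighbours may swap places.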